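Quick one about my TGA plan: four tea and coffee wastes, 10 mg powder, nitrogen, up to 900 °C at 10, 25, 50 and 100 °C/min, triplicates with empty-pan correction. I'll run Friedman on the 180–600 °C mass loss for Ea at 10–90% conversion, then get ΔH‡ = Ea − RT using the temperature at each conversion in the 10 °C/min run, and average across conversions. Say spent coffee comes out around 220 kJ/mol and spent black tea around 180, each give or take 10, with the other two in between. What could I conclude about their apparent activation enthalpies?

I'll size the correction first. Conversion from 10 to 90% probably spans roughly 520–750 K, so RT runs from about 4 to 6 kJ/mol and averages near 5. Even if two wastes decompose 50 K apart, their corrections differ by only 0.4 kJ/mol, against a gap of 40.

Could heat transfer create that gap? At these energies, a tenfold change in heating rate shifts the curves by roughly 35 K. A few kelvin of lag at 100 °C/min could lower Ea by around 10%, but similar powders at equal loading should share most of that bias. I'd need about 7 K more lag in tea than in coffee to explain the difference, which seems unlikely. Refitting without the fastest rate would check it.

I'd therefore conclude that the mean apparent activation enthalpies are about 215 kJ/mol for spent coffee and 175 for spent black tea, each still give or take 10, with the others between. The gap is nearly three times the combined uncertainty of about 14, so coffee is credibly higher, though the middle two may not be separable. These values restate the Ea ranking without adding independent evidence, and they describe effective barriers averaged over overlapping reactions, not the heat needed for pyrolysis.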